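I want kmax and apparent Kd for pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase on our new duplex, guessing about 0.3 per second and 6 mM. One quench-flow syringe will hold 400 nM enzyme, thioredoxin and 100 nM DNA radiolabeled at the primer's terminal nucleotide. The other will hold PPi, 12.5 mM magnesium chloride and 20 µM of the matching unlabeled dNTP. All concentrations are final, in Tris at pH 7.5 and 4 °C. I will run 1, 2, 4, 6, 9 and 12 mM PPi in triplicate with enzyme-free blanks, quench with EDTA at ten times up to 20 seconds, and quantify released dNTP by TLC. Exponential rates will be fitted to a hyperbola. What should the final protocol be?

The enzyme is in fourfold excess and should bind most of the DNA. The unlabeled dNTP will refill the shortened primer and greatly dilute the released nucleotide, so reincorporation of label should be negligible. Residual exonuclease would yield dNMP, which TLC separates from dNTP. My guesses predict rates from about 0.04 to 0.2 per second, so the slowest curve will be only about 60% complete at 20 seconds, but a shared amplitude should constrain it. Reaching only twice the expected Kd will make kmax an extrapolation, though a usable one.

The real risk lies in the second syringe. Because the concentrations are final, it would hold 25 mM magnesium with up to 24 mM PPi throughout each run. Magnesium pyrophosphate is poorly soluble, and I think precipitation is likely. That would lower soluble substrate and metal, potentially flattening the curve into a convincing hyperbola with falsely low constants. Enzyme-free blanks would not reveal it, and triplicates could reproduce it.

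Keeping magnesium and PPi apart until mixing reduces their contact to 20 seconds, which this exonuclease-deficient enzyme makes practical. The mixture may still be supersaturated, so I cannot assume that this is sufficient. Free magnesium will also fall as PPi rises, but adding more would encourage precipitation, so the constants must remain apparent values at 12.5 mM total magnesium.

I will therefore load 800 nM enzyme, thioredoxin, 200 nM DNA and 25 mM magnesium chloride in one syringe, and 2 to 24 mM PPi, adjusted to pH 7.5, with 40 µM dNTP in the other. Before using label, I will mix each PPi concentration with magnesium at 4 °C and follow light scattering for a minute, dropping any that clouds within 20 seconds. The time points, quench, blanks and triplicates stay as planned, and if the surviving range shows no clear curvature, I will report only kmax/Kd.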